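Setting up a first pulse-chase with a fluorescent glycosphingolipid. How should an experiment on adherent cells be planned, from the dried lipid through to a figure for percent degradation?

Plan on a two-hour pulse followed by chases of 0, 4 and 24 hours, using duplicate 35 mm dishes at about 80% confluence. Slowly handled lipids such as sulfatide may need a six-hour to overnight pulse and up to several days of chase. Include a cell-free dish and an enzyme-deficient or inhibitor-treated control.

For each dish, dry 5 nmol of lipid in glass under nitrogen, dissolve it in 5 µL of ethanol, and vortex it into 1 mL of serum-free medium containing 5 µM fatty acid-free BSA. Excess albumin reduces uptake. Label at 37°C, protected from light. If you use NBD-sulfatide and it loads poorly, dissolve the 5 nmol in 1.5 µL methanol and mix with 1.5 µL FuGENE HD instead of BSA. This cationic reagent helps carry the anionic sulfatide in, though check uptake and viability in your cells.

Wash three times, using cold 1% BSA to strip surface label if your analog is short-chain, then add warm chase medium. At each time point, save the medium, since it can hold most of the product, and scrape the cells.

Extract both with chloroform and methanol. Check both phases in the pilot, because gangliosides and some sulfatide enter the aqueous one and need recovering on a C18 cartridge. Dry the extracts and run them on silica TLC beside standards, starting with chloroform, methanol and water at 65:25:4, or roughly 60:35:8 for gangliosides.

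Scan below saturation and subtract background. Percent degradation is 100 times the summed products divided by products plus remaining substrate, counting cells and medium together. Include lipids rebuilt from released ceramide as products, and report the zero-chase value, since breakdown starts during the pulse.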